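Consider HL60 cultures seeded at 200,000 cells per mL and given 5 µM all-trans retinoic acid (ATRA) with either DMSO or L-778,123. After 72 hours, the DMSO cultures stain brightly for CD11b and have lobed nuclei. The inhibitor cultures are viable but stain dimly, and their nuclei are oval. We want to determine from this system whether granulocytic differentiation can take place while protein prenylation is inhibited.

Start with what produces each observation. Let P be the activity of the differentiation program, D the efficiency of surface delivery, and N the capacity to reshape the nucleus. Schematically, surface CD11b is proportional to P × D, and lobulation to P × N.

Both products fall if P falls, but they also fall if the drug lowers D and N. Their agreement therefore cannot establish a block. Continuous L-778,123 does suppress both, along with the respiratory burst, while the program continues. Growth arrest cannot settle the matter, because the compound causes it unaided.

We need a quantity upstream of D and N, which leads to the mRNAs ITGAM, ITGB2 and JAML. Genes that ATRA represses or leaves unchanged sharpen the comparison. Separating each agent's contribution requires untreated, inhibitor-only, ATRA-plus-DMSO and ATRA-plus-inhibitor cultures, assayed by RT-qPCR on Day 3.

Each PCR cycle roughly doubles the product, so starting abundance is proportional to 2^(−Ct). Normalizing gives:

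ΔCt = Ct(target) − Ct(reference)

ΔΔCt = ΔCt(sample) − ΔCt(untreated)

Fold change = 2^(−ΔΔCt)

This assumes a constant reference, which must be verified because differentiation lowers ribosomal expression and cellular RNA content.

It follows that P is preserved if induction tracks the ATRA control and clearly exceeds both cultures lacking ATRA. A block requires failed induction in viable cells. With no validated threshold, intermediate values must be judged against variation between experiments.

Transcripts do not imply function, so we also remove the interference. Duplicate both ATRA cultures and wash out both agents after 24 hours. This suffices at 5 µM ATRA; at lower doses, resupply both with ATRA if the washed control does not differentiate. Compare surface markers and burst with continuous exposure. Both should emerge, although nuclei, scored separately, remain unlobulated. Recovery alone would also fit a reversible block, so the mRNA decides.

The role of D is inferred, and the evidence covers only this inhibitor in HL60. Other systems need the same checks.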